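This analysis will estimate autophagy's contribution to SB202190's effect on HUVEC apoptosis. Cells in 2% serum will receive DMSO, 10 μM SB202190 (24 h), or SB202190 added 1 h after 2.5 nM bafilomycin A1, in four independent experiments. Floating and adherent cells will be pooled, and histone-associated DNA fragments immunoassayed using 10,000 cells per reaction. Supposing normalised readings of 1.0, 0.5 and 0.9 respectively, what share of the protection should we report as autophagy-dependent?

The tempting calculation is (0.9 − 0.5)/(1.0 − 0.5), or 80%. It assumes that bafilomycin A1 alone would read 1.0, which none of the three groups tests. Although 2.5 nM is a low dose, about 25 hours of impaired lysosomal acidification in cells already stressed by low serum could well increase apoptosis, and that would push the combination towards apparent reversal.

The size of this effect decides the interpretation. If bafilomycin alone reads 1.0, about 80% of the protection has been lost. If it reads 1.8, SB202190 still halves apoptosis in its presence and none of the proportional protection has been lost. Both cases fit our three readings.

We will therefore add a bafilomycin-only group to all four experiments, confirm blocked flux by LC3-II and p62 accumulation, and compare SB202190's effect with and without bafilomycin by testing the interaction on log-transformed readings. Any loss will be described as bafilomycin-sensitive protection. From the present three groups, no autophagy-dependent share can be reported.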